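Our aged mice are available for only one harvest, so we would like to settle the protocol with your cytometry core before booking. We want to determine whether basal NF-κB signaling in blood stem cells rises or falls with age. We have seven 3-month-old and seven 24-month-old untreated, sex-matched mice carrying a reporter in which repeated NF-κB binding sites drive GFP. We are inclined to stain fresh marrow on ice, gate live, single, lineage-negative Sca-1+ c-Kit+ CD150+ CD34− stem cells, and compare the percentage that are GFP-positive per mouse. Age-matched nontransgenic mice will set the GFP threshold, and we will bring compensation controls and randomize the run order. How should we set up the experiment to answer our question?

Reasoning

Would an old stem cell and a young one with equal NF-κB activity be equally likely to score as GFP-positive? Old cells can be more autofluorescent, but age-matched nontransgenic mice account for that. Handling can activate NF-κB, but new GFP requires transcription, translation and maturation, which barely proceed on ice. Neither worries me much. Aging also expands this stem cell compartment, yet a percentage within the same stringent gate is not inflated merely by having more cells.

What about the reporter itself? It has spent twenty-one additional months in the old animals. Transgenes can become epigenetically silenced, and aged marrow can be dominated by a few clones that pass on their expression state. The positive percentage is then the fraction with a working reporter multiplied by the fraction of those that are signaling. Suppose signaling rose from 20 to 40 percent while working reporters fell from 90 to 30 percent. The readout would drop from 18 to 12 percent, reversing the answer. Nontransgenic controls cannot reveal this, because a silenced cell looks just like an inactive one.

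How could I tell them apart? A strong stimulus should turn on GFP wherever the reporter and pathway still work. Yet would passing that test say much about untreated mice? A reporter that answers a saturating stimulus may still miss faint, chronic activity. And since GFP takes hours to accumulate, a cell must remain a stem cell after activation to be counted. Inflammatory signals can push stem cells to differentiate, so if old ones depart more readily, their gate could lose bright cells even as weak signaling spreads among those remaining. Nothing in the set-up tells me whether that happens, but it means that even an unsilenced reporter could give the wrong direction.

I would book sorting and make nuclear p65 in promptly fixed stem cells the primary endpoint, supported by endogenous target transcripts such as Il6 from a fresh aliquot of each mouse. Keep your gates, cold handling and randomized order, and treat GFP as descriptive. With only one harvest, rehearse the workflow on spare young marrow first. I cannot promise which way signaling moves, but I would trust these readouts well above the positive percentage if they conflict with it.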